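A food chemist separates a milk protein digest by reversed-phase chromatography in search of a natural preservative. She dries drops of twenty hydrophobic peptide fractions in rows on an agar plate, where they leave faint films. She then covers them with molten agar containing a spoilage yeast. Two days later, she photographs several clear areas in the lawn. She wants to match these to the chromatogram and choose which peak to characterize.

Start with where each peptide sits before the pour. Some has entered the agar, and some remains in the surface film. The first portion spreads by diffusion, while the second can travel with the molten layer. At any point, therefore:

Local amount = amount that stayed or diffused there + amount carried in from elsewhere.

The yeast fails wherever that sum is high enough. Matching clearing to the nearest fraction assumes that the second term is zero, yet that term can create streaks and distant islands of real inhibition. The procedure follows from this.

1. Since material can land elsewhere, map all clearing and leave overlapped fractions unresolved.
2. Since the sum hides its sources, retest one fraction per plate beside a solvent-only plate, testing all twenty if necessary. Require repeated inhibition of any shape.
3. Since flow affects area, compare potency by spotting 5 µl of serial dilutions onto overlays that have already hardened.

The transport term is an inference from limited observations. Check it by pouring duplicates from opposite edges and seeing whether the streaks follow.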